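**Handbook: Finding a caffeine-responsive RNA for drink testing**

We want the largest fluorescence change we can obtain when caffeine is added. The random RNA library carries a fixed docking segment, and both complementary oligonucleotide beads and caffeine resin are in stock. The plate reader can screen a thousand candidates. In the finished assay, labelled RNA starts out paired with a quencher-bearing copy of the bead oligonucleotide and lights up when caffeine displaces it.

The usual choice is Capture-SELEX alone, whose weakness is that it loses aptamers that fold up their own docking segment. This matters when seeking the strongest riboswitch in cells, where docking is irrelevant to function, and it justifies a parallel column selection with deep screening. Here, however, the finished sensor must pair with that same oligonucleotide. An RNA that cannot dock cannot be quenched, so its loss costs nothing. Proceed with capture alone.

1. **Anneal the library to the beads and wash in assay buffer.** This keeps RNAs that can adopt the sensor's dark state.
2. **Elute for five minutes with roughly 100 µM caffeine.** Prompt release is the behaviour the assay needs.
3. **Amplify and repeat for about seven rounds.** Stop when elution has clearly increased twice running, since further rounds can erode diversity.
4. **Test about 100 candidates each from rounds five and seven.** Rank them by fluorescence with caffeine divided by fluorescence without it, because abundance does not measure performance.
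5. **Remake the leaders and check dose response and specificity.** Include theobromine, since it also occurs in drinks.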